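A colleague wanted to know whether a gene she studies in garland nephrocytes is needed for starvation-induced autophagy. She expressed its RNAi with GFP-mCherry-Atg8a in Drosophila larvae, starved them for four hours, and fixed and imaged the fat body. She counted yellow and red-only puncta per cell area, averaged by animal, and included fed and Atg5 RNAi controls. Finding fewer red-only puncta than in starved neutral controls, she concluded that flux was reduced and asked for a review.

What this reporter shows depends on how quickly a tissue degrades it. Garland nephrocytes seem to clear it so rapidly that they lack large, countable vesicles and a reliable red signal. In those cells, one measures whole-cell GFP against controls and takes dimming as greater autophagy. Even there, findings vary among labs, and the direction needs checking with Tor and Atg5 knockdowns.

Her images, however, come from fat body, where autophagy produces large, readily scored structures. Acid quenches GFP in autolysosomes while mCherry persists, so red-only puncta are an appropriate measure, and she should keep her analysis.

She should apply one threshold to all images, score them blind, and continue treating each larva as a replicate. Starvation should increase red-only puncta in neutral controls, and Atg5 RNAi should suppress that increase. Provided both hold, her conclusion of reduced flux is sound. The yellow counts can refine it, since a loss of both classes suggests impaired formation, whereas accumulating yellow puncta suggest defective fusion or acidification.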